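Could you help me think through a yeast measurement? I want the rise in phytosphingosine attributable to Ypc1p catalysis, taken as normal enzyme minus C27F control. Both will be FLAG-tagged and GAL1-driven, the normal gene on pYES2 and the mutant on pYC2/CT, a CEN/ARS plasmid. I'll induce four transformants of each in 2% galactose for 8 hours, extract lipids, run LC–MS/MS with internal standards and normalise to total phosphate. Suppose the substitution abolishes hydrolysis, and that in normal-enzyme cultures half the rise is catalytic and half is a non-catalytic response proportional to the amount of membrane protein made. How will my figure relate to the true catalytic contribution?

Subtracting the mutant removes the non-catalytic response only if both strains make the same amount of membrane protein. The shared promoter and tag do not ensure this, because the vectors differ. pYES2 is a 2-micron plasmid, typically present at tens of copies per cell, whereas the CEN/ARS plasmid pYC2/CT is held at about one or two. Expression need not scale fully with copy number, since Gal4 and membrane insertion capacity can become limiting, but a severalfold or greater difference is likely.

Let the total rise with normal enzyme be 100 units, comprising 50 catalytic and 50 non-catalytic units. If the mutant makes a fraction r as much protein, its rise is 50r, and the subtraction gives 100 − 50r. This equals the true 50 only when r is 1. For a rough estimate of r between 0.1 and 0.3, the result is 85 to 95 units. Even at half the normal expression, it is 75. Internal standards and phosphate normalisation correct for recovery and sample amount, leaving this imbalance untouched.

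The figure will therefore overestimate the catalytic contribution, probably by about 1.7 to 1.9 times and approaching twofold, because most of the non-catalytic response is credited to catalysis. Both genes should be placed in the same vector, with comparable membrane protein levels confirmed by quantitative anti-FLAG blotting, since C27F could also affect stability. An empty-vector control would supply the baseline needed to scale the mutant's rise for any remaining expression difference.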